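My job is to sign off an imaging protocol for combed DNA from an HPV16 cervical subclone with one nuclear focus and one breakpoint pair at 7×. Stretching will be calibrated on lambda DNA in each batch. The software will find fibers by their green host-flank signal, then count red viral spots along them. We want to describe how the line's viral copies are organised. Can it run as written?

Batch differences in stretching are the obvious worry, and the lambda calibration covers them.

What bothers me is that objects enter the dataset by matching the structure we already expect. A selection like that returns the expected picture whatever else is present. Requiring green admits alternating virus-host repeats but discards stretches of pure virus. The sequencing is no safeguard, since it can miss a virus-only array too, probably for want of reads across its two host junctions. Both methods would seem to agree, and I'd put every copy in the mapped array.

The protocol needs changing. A virus-only array can coexist with one focus, one breakpoint pair and even matching viral and host copy numbers. I'll select on red, add a DNA counterstain, and classify about a hundred fibers regardless of green. For continuous red tracks, I'll convert length using our calibration, typically 2 kb/µm, and divide by 7.9 kb. Fiber proportions won't give me copy proportions, so I'll also request a single-cutter Southern on this passage, with a non-cutter lane for episomes, and use the junction bands' share to estimate how many copies the alternating array holds.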